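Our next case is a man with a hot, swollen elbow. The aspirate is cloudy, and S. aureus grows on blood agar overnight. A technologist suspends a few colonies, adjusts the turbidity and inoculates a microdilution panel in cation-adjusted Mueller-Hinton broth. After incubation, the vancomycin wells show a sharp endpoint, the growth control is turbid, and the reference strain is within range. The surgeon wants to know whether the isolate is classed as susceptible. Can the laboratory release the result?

It can. Some of you hesitated because staphylococci aggregate in joint fluid, so let us recall when that changes an experiment. If you grow S. aureus in shaken synovial fluid before adding a drug, the waiting time determines the size of what you treat. You get aggregates of 5–30 µm at around six hours, and clumps you can see by around nine. Both occur in infected joints, and a drug may perform differently against each. Laboratories do not all find the same sizes or times, so anyone building that model should check by imaging and then test both forms.

Now look at what went into this panel. It was a fresh colony suspension in standard broth, exposed to vancomycin from the start. The cells had no period of growth in synovial fluid during the test, so there is no aggregate stage to select. Susceptibility categories are also defined for exactly these standard conditions.

Read the lowest concentration without visible growth, compare it with the current breakpoint, and release the report.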